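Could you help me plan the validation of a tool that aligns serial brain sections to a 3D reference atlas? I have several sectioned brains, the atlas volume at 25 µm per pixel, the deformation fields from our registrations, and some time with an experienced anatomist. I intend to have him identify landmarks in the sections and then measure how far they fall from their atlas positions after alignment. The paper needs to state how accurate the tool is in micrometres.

Quoting that distance as the tool's error would charge the tool for every misplaced mark. In accurately registered mouse hindbrain simulated from a Nissl atlas, an expert's error can be about four times the algorithm's. That ratio may not carry over to your anatomist or region, and it can nearly vanish with a weaker algorithm. Repeat marking cannot uncover a consistent bias, so you need a stack whose true mapping is known.

1. Reslice the atlas obliquely, drop the partial end slices and thin the stack to your section spacing.
2. Randomly rotate each slice by less than 2.5° and shift it by less than 10 pixels in each direction. Apply warps from your real registrations, change the contrast and save every transform.
3. Have the anatomist mark 20 scattered atlas landmarks on this stack without seeing the transforms. Run the tool on the same stack.
4. Carry each mark into atlas space twice, by the true mapping and by the tool's. Annotator error is the distance from the truly mapped mark to the atlas landmark. Algorithm error is the distance between the two mapped marks. Combined target registration error (TRE) is the distance from the tool-mapped mark to the landmark. This separation is the step that matters most.
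5. Have him mark the same landmarks in the real brains, and calculate TRE there.

Now compare real TRE with his simulated error. If they are similar, TRE is probably near his limit, so try better landmarks or fiducials for fine comparisons. If real TRE is much larger, first inspect overlays for misregistration or ambiguous anatomy. If it is clearly smaller, revise the simulation.

A distorted atlas may be easier to register than tissue, so the simulated algorithm error is probably optimistic. Report all three simulated errors with that qualification, and label the real TRE as combined error.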